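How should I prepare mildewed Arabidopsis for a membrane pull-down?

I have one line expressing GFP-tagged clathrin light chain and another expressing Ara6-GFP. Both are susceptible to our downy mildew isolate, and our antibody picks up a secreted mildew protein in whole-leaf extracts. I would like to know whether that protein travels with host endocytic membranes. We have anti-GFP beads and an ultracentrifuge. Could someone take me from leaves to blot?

Many vesicle protocols discard a 30,000 × g pellet and keep what sediments at 100,000 × g, which could cost you most of your recoverable signal. Make the 30,000 × g pellet your main sample. Plant clathrin lingers as far as the early endosome, so the loaded compartments you can capture are probably larger than a textbook coated vesicle.

1. Inoculate both lines densely and harvest after three to four days. Only a small minority of vesicles will hold cargo.
2. Grind the leaves in cold, detergent-free buffer and remove debris at low speed.
3. Spin at 30,000 × g and keep the pellet.
4. Spin the supernatant at 100,000 × g to obtain a comparison pellet.
5. Resuspend each without detergent, save some input, and incubate separately with anti-GFP beads. If supplies are short, the slower pellet comes first.
6. Wash, elute and blot equal tissue equivalents. Choose your working fraction from both total eluted cargo and cargo divided by eluted bait. Crude pellets can both contain bait and cargo, and both eluates can contain endosomal markers, so neither observation decides it.

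Then run four controls.

- A secreted protein that remains outside host cells, detected comparably to your cargo, should be absent after capture.
- Endoplasmic reticulum, Golgi and chloroplast markers should be removed by capture.
- Cargo expressed in the host cytoplasm without its signal peptide should co-precipitate with a known partner but with neither bait.
- Fluorescent puncta should stain with FM4-64 and disperse in Triton X-100 while the bait protein persists.

Support for the slower pellet is qualitative and limited to Phytophthora infestans in Nicotiana benthamiana, so step 6 is your check that it carries over to mildew. A positive result shows association. To place the protein inside vesicles, add evidence such as protease protection.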